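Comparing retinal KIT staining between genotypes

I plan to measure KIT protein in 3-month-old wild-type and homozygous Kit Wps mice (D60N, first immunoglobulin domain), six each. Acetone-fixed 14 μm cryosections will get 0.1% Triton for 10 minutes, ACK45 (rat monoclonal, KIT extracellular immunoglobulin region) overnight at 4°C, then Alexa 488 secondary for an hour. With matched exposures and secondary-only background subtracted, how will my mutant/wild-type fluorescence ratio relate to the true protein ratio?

The fluorescence reports bound ACK45, which depends on both the amount of KIT and how well the antibody recognises it. The ratio measures protein only if mutant and wild-type KIT bind equally well.

Here the mutation lies within the region the antibody targets. D60N removes a negative charge and could alter a contact residue or the local fold, and a monoclonal has no other epitope to fall back on. ACK45 might bind an unaffected surface, but the information given does not establish that. The possible error is large: with the epitope lost, a retina containing normal amounts of KIT would look just like one containing none. Matched exposures and secondary-only subtraction would not reveal this.

Nonspecific binding of the primary antibody would also survive subtraction, leaving some signal even without recognisable KIT and pulling the ratio towards one. This is probably minor if wild-type staining is strong and confined to the expected cells.

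The fluorescence ratio therefore cannot be taken as the protein ratio without a test. It will underestimate it, possibly to near zero, if D60N impairs binding. Cells expressing tagged wild-type or D60N KIT should be fixed and stained identically, and their ACK45 signal compared per unit of tag. The retinal measurement is better made with a validated antibody against the intracellular C-terminus, supported by an immunoblot. Preserved C-terminal staining with weak ACK45 staining would indicate lost recognition, whereas matching decreases would support less protein.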